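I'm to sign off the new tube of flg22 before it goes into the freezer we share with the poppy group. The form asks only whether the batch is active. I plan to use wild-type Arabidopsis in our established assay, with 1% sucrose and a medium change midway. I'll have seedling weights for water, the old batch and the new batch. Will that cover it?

A weight difference in this assay arises when active peptide triggers immune signalling and the seedlings grow less, under conditions that let the effect show. So I need a plant and a medium already known to work together.

The poppy group's involvement makes me pause over that. Most responsive breadseed poppy cultivars show no clear inhibition in refreshed sucrose medium, even when Arabidopsis responds beside them. If I were judging their cultivars, I would leave out the sugar and the medium change.

But my form asks about the tube, and my test plant is Arabidopsis, which responds under exactly these conditions. Verifying peptide is something this control does well. I am drawing no conclusion about what suits another species, so a second protocol would add nothing to the decision.

The old batch will show that the run worked, and water will give me the baseline. I'll run the assay as it stands and sign the new batch off as active if it clearly inhibits growth.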